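A hurried reader would take a rising myo-inositol peak in inflamed mouse lumbar cord as evidence of reacting glial cells. Yet glycine, plentiful there, has almost the same magnetic resonance frequency and probably supplies most of that peak. The rise may say little about myo-inositol.

My other reading concerned gasdermin D, a protein that punctures cells once it is cut. In macrophage-like cells infected with mycobacteria, it can give two almost equally sized pieces, just one matching the pore-former. Pooling them overstates activation. Both errors come from naming a signal by its address when two things live there.

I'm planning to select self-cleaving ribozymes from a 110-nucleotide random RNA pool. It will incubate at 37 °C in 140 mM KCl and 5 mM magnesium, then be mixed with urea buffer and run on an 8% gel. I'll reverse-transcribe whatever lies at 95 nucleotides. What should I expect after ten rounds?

My slice is another such address, with cleaved RNA as the expected resident and compact, uncut RNA as the possible second one. I expect the band to grow, but it could grow with either. Any error would flatter the pool, and I might end up cloning sequences that only fold.

For DNA this is established: salt entering the urea buffer lets certain guanine-rich strands fold within minutes of cooling, stay folded in the gel and travel with the product. For RNA it is only a suspicion, since an RNA copy of such a strand need not give a fast band. Still, I'll chelate with 10 mM EDTA, which also limits hydrolysis on heating, then ethanol-precipitate and wash with 70% ethanol. I'll dissolve in salt-free urea buffer with EDTA, heat for five minutes at 90 °C, and load at once. To settle what a band contains, I'll elute it, heat it without salt and rerun it immediately beside markers. Cleaved RNA should remain at 95, while folded RNA should return to 110.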